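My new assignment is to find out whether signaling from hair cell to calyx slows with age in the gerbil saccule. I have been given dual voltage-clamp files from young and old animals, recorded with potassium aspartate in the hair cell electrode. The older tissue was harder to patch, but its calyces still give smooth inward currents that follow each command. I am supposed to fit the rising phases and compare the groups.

Fitting everything straight away could turn poorer seals into an aging effect. A potassium electrode that has come unsealed can expel K+ with each depolarization, and the calyx answers with convincing fast and slow currents. I will therefore keep a sweep only if its raw hair cell trace retains membrane charging and voltage-dependent activation. For corroboration, I will look for two marks of the artifact in the calyx: equally sized onset and offset jumps, and a time constant that repeats its response to a direct +10 mV step. Then I can compare ages.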